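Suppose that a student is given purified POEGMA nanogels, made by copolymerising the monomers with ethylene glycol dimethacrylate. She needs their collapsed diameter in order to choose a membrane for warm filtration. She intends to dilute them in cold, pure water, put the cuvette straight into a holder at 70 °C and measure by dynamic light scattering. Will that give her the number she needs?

**When does a hot diameter mislead?**

It misleads when taken as evidence of crosslinking. Lightly acrylated POEGMA with oligo(lactic acid) side chains, heated abruptly in water with dithiol and triethylamine, forms particles that vanish on cooling. Adding those ingredients dropwise from THF to hot water gives lasting ones.

**Does that concern apply to her sample?**

No. The dimethacrylate built a covalent network during polymerisation, so heating only has to collapse it.

**What should she do?**

She should heat the dilute sample in water as intended, let it equilibrate and record the diameter.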